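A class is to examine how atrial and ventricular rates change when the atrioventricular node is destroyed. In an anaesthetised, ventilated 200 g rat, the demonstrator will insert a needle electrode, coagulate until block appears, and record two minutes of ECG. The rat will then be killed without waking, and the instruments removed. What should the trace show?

Anaesthesia alters heart rate, but both rates are read from one trace under the same anaesthetic. More troubling at first sight is the hot needle within the heart wall, since it can adhere and cause a fatal tear when pulled out. For survival work, a polished 0.8 mm tip rested between fat pad and aorta avoids puncture, while a 2 mm tip usually injures the aorta fatally. Findings differ among laboratories, so check that choice before any chronic study.

Tearing, however, happens on withdrawal. This needle may well stick and tear the muscle, but only after the recording is complete and the animal is dead, so the answer cannot change. Proceed with the needle as planned. Expect P waves continuing at roughly their former rate, with an unrelated, much slower and regular ventricular escape rhythm.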